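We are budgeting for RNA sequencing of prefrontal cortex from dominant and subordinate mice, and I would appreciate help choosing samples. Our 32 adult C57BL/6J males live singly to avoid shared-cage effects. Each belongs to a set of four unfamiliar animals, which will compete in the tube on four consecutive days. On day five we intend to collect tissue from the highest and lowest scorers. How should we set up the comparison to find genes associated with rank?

Delay tissue collection, because your comparison depends on labels that this schedule is unlikely to secure. With tube contact alone, strangers usually keep trading ranks over about a week. You could end up sequencing lucky and unlucky mice.

First, spend about six days on a resident-intruder round robin within age- and weight-matched sets. Every pair meets twice, once per home cage, for 30 to 60 minutes in dim red light. Compute each animal's share of the pair's defensive time. A high share forecasts low rank, while aggression and body mass should not guide selection.

Next, run at least seven days of tube tournaments, each containing two round robins with the order reversed. Collect only from sets whose ranks have stayed fixed for four or more round robins. Inspect the bottom animal particularly, since he may be less steady than the top one.

This approach has a mixed record across labs, so confirm that your winners repeat more than simulated random contests do before buying library kits. Then compare expression between top and bottom males, with set as a blocking factor.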